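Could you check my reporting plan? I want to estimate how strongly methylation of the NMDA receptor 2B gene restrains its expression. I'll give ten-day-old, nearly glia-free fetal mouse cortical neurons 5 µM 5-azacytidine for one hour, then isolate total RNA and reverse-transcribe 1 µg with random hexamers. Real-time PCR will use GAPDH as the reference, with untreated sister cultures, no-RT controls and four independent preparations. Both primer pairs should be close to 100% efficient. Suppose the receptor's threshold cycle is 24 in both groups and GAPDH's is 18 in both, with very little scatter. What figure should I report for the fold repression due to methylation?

I wouldn't report a fold repression from this experiment. The arithmetic gives a ΔCt of 6 in both groups, a ΔΔCt of zero and an expression ratio of 1.0, but that only measures repression if the drug actually removed the methylation.

Would it have? 5-Azacytidine must be incorporated into DNA, where it traps methyltransferases, and methylation is then lost mainly over successive rounds of replication. Your neurons are postmitotic, and there are hardly any dividing glia. One hour is also far too short for appreciable demethylation and subsequent mRNA accumulation, even in dividing cells. So both groups almost certainly have the same methylation, and you'd get these Ct values whether it repressed the gene strongly or not at all.

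I'd write that one hour of 5 µM 5-azacytidine left receptor mRNA unchanged, at 1.0-fold relative to controls. To estimate repression, I'd target dCas9–TET1 to the promoter for several days, alongside a catalytically inactive control, and confirm methylation loss by bisulfite sequencing before comparing expression.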